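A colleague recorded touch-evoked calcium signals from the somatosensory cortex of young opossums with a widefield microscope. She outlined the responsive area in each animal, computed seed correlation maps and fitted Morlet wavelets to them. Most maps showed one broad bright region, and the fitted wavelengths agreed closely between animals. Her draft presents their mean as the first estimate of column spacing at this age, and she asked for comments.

The draft needs a control before this number can be called a spacing. A wavelet search returns a best wavelength even when nothing repeats. A broadly correlated map cut to an outline forms a plateau whose edges can drive the fit, so similar outlines could explain the agreement between animals.

She should fill each animal's outline with a constant correlation and rerun the fit with identical seeds, wavelets, search range and averaging. If her code subtracts the mean, she can substitute a smooth, nonperiodic decay with matched noise. She should then compare real and null wavelengths with a paired test across animals, reporting both values and the confidence interval of their difference.

A spacing claim requires a departure from that null together with repeating patches, which make correlation dip and rebound with distance. Otherwise, she should write that modular spacing could not be established for evoked activity. That would not prove columns absent, since widespread activity could hide them. Applying her outlines to clearly modular maps would show whether they can reveal comparable columns at all.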